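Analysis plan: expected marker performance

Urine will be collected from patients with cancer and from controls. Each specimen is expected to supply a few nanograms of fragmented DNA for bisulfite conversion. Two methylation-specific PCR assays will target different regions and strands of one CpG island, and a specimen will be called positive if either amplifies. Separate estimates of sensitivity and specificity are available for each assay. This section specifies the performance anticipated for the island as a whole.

Combined sensitivity will be forecast as M + 0.7(U − M), where M is the higher of the sensitivities a and b, and U = a + b − ab assumes independence. Using M alone would probably understate detection, because the assays sample separate, scarce molecules and often identify different patients. The modest discount allows for shared tumor shedding. False positives also accumulate, so control positivity will be forecast identically. Because the factor 0.7 has limited support and varies between pairs, we will re-estimate it from paired results in pilot urine specimens.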